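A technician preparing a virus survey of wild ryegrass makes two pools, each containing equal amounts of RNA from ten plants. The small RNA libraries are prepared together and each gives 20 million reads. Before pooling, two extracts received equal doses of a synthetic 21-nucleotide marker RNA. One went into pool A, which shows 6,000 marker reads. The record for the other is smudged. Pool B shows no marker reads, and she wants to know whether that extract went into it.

Expected reads equal library depth times the target's share of sequenceable molecules. For a virus, that share depends on its abundance and on host silencing, so one pool cannot calibrate another. This marker, however, was pipetted in at a fixed dose after extraction, and ordinary dilution applies.

With matching preparation and tenfold dilution in both pools, a marked extract in B should give about 6,000 × (20 million ÷ 20 million) = 6,000 reads. Even tenfold poorer recovery would leave hundreds. She can conclude that the extract did not go into pool B.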